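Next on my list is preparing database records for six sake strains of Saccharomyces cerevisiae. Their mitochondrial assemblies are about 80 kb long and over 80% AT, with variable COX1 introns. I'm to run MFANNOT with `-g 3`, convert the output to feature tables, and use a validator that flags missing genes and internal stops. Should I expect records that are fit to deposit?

That flag has two responsibilities: it supplies the codon meanings and influences which positions can open a gene. Whenever these are coupled, an accurate dictionary can still produce inaccurate boundaries. And a test that asks only whether the contents are readable won't notice some extra readable material at the front.

Table 3 makes AUA a methionine codon, and MFANNOT is then willing to begin there. That isn't an established start in yeast mitochondria, but with this much A and T there will often be one in frame ahead of the real AUG. So I expect records that validate cleanly while many genes begin too early. My guess from composition is a few to a few dozen extra residues, which other people would then copy as real.

To keep AUA from shifting the 5′ ends, I'll get coordinates with `-g 4` instead. UGA remains tryptophan, so the frames will stay open. I'll join the exons, translate them myself with table 3, replace MFANNOT's proteins, and make sure that the exported records declare table 3. COX1 still needs its intron boundaries inspected, since changing tables won't fix those. I'll deposit once every core gene starts with AUG and its length and N-terminus have been compared with curated homologs.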